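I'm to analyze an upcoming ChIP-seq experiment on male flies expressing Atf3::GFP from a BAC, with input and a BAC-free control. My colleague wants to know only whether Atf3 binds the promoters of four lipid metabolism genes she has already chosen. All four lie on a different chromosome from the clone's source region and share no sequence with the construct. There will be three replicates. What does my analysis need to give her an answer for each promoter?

The BAC makes me pause, because in this kind of line a large share of calls collects in the interval the clone came from, even with input and the BAC-free control subtracted. If she were asking about genes in that interval, I'd hold their peaks back until they had other support.

Her four promoters are elsewhere, though, and have no sequence in common with the construct. Reads from the transgene won't align to them. Whether the pile-up comes from extra copies or from better recovery of transgene chromatin, it doesn't add reads at these sites. I can use the standard analysis.

I'll align the libraries, check their quality and call peaks genome-wide with the usual controls and false discovery threshold. Then I'll intersect the reproducible peaks with promoter windows fixed in advance and look over the tracks. I don't need an extra motif requirement. Each promoter with a reproducible peak above both controls will be reported as bound, and the others as having no detectable binding.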